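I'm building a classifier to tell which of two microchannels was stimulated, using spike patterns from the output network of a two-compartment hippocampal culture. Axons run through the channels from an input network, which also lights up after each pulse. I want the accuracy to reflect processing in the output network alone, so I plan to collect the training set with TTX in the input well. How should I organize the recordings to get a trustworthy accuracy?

Collect your training set with CPP and CNQX in the input well, starting at 50 µM each, and leave out the TTX. Backward-traveling spikes ignite the input network through its glutamate synapses, so blocking NMDA and AMPA/kainate receptors stops those bursts while the axons still deliver your pulses.

TTX can cost you roughly nine in ten evoked responses, probably by creeping into the channels even against a calculated counterflow. The output network would go on firing spontaneously and look healthy, while your classifier trained mostly on failed stimuli.

Organize each session as follows.

1. Record drug-free spontaneous activity and responses from each channel. Try 200 biphasic pulses of ±800 mV, 260 µs per phase, spaced by 3 seconds.
2. Add the antagonists and leave the output well's surface about 2 mm higher. Pressure is density × gravity × height difference, giving about 20 Pa. Go by height, since volume depends on well shape.
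3. Exclude the next 20 minutes. Handle a sham medium exchange identically.
4. Stimulate again, counting spikes per electrode at 10–300 ms in both compartments. Accept the session only if input responses disappear and output responses survive. Fading output calls for a check on antagonist leakage.
5. Inspect the input electrodes for intrinsic and directly evoked spikes, which these drugs spare.

Train and test on separate trials from the blocked condition, because responses may peak somewhat earlier than at baseline. When checking background stability, treat large and small bursts separately, as pooling can hide large ones becoming weaker and more frequent. Your features will include recurrent activity. Calling any of them monosynaptic requires early, time-locked spikes that vanish under output-side receptor blockade.

Support for this approach is limited, and the seepage is inferred, so make the check in step 4 for both channels before trusting an accuracy.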